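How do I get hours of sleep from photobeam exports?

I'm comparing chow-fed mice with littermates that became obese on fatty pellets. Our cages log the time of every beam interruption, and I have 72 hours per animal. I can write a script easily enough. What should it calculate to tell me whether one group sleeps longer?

Have it total each animal's counts by light phase and two-hour interval, and call the output locomotor activity. To learn who sleeps longer, record EEG/EMG.

You will see 40 seconds without an interruption used to define sleep. That suits healthy lean mice, but it can wipe out the additional hour or two that obese mice sleep daily, giving you a false negative. Switching to 20, 30 or 50 seconds won't rescue it. Nor can you argue from the totals, because fatty food can increase sleep without a corresponding drop in movement.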